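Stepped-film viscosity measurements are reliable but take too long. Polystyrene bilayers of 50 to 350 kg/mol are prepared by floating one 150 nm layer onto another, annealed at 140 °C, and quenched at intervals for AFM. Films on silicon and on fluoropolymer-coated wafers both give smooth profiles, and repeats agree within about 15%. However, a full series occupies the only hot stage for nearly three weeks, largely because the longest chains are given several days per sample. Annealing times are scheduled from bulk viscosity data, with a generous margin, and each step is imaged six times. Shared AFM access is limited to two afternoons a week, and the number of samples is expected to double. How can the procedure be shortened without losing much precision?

Anneal the long chains hotter. Going from 140 to 160 °C lowers polystyrene's viscosity about twentyfold, turning days into hours. Use nitrogen or vacuum, shift the results back with the WLF equation, and check the shift on one intermediate molecular weight at both temperatures. Check the fluoropolymer's glass transition first, and watch for dewetting.

Schedule the coated wafers separately. On smooth amorphous fluoropolymer, slip should make your films level three to five times faster than bulk viscosity predicts, most for long chains. Confirm this against silicon, then shorten those anneals accordingly.

Drop the generous margin too. Width grows as time to the quarter power, so halving an anneal costs only 16% in width. Anneal many chips together, using a calibrated vacuum oven for any that must stay at 140 °C.

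AFM access then becomes the limit, so image each step once before annealing and twice afterwards, at times about fourfold apart. Keep the full series for one reference per substrate, and take viscosities from silicon, since slip lowers the apparent viscosity by that same factor.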